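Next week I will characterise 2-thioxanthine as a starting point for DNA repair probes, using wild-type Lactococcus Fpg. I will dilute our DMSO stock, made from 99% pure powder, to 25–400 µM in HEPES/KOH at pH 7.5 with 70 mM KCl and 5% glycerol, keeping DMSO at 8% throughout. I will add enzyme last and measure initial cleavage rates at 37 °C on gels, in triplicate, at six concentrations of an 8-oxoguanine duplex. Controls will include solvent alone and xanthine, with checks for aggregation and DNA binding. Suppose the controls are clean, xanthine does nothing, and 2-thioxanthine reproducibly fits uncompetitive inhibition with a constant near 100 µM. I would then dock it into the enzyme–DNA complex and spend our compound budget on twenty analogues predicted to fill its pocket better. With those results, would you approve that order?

Your controls would dispose of several ordinary explanations. Matched DMSO accounts for the solvent's direct effect on Fpg, and clean aggregation and DNA binding checks make colloids and substrate sequestration unlikely. I would believe that the inhibition is real. The order, though, depends on its arising from reversible binding in a pocket.

Xanthine's inactivity tells you that the sulfur matters, which could reflect either fit or chemistry. Although 2-thioxanthine exists mainly as a thione, it can be oxidised to a disulfide. Your stock sits in DMSO, a mild oxidant, and your buffer contains no reducing agent. Fpg, meanwhile, grips DNA using a zinc finger held together by four cysteines. A reactive disulfide could modify those cysteines, release the zinc and disable the enzyme. The powder's purity offers little protection, since it says nothing about changes in solution, and just 1% of 100 µM is 1 µM, probably well above your enzyme concentration. This route would pass every control you list.

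Does the uncompetitive fit exclude it? Simple loss of active enzyme would usually look noncompetitive, so your pattern counts somewhat in favour of binding to the enzyme–DNA complex. But the fit assumes a reversible equilibrium and cannot demonstrate one. With enzyme added last, any inactivation would unfold during the measurement, and a few gel time points could hide the curvature while yielding reproducible, misleading constants. Docking would not decide it either, because it returns poses regardless.

If oxidation is responsible, your twenty analogues would rank by their sulfur chemistry and disulfide content. You could mistake that ranking for pocket fit and spend the budget optimising an interaction that does not cause the inhibition.

I cannot tell which mechanism is operating, but the chemical one is plausible enough that I would hold the order. First repeat the inhibition curve with and without about 1 mM TCEP, each against its own solvent control. If potency survives reduction, I would approve the purchase. If it collapses, that 100 µM constant is no basis for designing analogues.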